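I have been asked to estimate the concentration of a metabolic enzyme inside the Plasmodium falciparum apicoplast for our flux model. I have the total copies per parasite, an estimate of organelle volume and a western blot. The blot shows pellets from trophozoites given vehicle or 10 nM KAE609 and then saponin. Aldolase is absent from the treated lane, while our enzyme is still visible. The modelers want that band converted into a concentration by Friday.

These pellets arise because KAE609 inhibits PfATP4, cholesterol accumulates in the parasite plasma membrane, and saponin then lets cytosol escape. Proteins escape unequally, so a cytosolic enzyme can linger after aldolase has gone. My band could therefore overstate the apicoplast concentration, and the model would inherit that error.

I need a new blot with 1 µM KAE609 beside vehicle and 100 nM. I will treat synchronized 30–34 h trophozoites for 2 h in normal-sodium medium, then add saponin directly to 0.05%, using a lot that releases aldolase only after drug treatment. After two PBS washes, I will dissolve the pellets in 2% SDS and load equal parasite equivalents. Leftover aldolase would send me back to staging and saponin first.

Retention is enzyme/EXP2 at 1 µM divided by enzyme/EXP2 in vehicle, with EXP2 as my membrane reference. Support for this dose comes from just one enzyme, so if retention is still falling, I will seek a plateau. Once luminal markers and imaging confirm intact organelles and an apicoplast location, I can multiply retention by total copies and divide by volume.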